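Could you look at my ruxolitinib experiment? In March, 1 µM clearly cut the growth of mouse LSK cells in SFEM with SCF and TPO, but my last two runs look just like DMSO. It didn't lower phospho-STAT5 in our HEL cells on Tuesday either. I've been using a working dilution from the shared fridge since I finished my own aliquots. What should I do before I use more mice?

My best bet is the shared working dilution. Ruxolitinib should strongly suppress phospho-STAT5 in HEL cells at 1 µM, so failure in both systems points to the drug. It may have precipitated, deteriorated or been made at the wrong concentration. You can settle this without mice.

1. Make a 10 mM stock in anhydrous DMSO from fresh powder. Check the molecular weight, since the free base is about 306 and the phosphate about 404. Freeze single-use aliquots at −80°C and dilute into medium on the day.

2. Treat HEL cells for two hours with fresh drug at 0.1, 0.3 and 1 µM, the shared dilution at a nominal 1 µM, and matched DMSO at 0.1% or less. Measure phospho-STAT5 and total STAT5.

3. If only the fresh drug works, you have your answer. Warn the other users and exclude your last two runs.

4. If neither works, check the assay with another JAK2 inhibitor, such as fedratinib, and try an early-passage HEL vial.

5. If both work, recheck your dilution arithmetic, then compare your cytokine lots, concentrations and dosing schedule with March.

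Once the HEL test passes, repeat with one mouse or spare LSKs from a colleague, using DMSO and 0.1, 0.3 and 1 µM in triplicate. Keep an aliquot of that validated stock as your reference for future batches.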